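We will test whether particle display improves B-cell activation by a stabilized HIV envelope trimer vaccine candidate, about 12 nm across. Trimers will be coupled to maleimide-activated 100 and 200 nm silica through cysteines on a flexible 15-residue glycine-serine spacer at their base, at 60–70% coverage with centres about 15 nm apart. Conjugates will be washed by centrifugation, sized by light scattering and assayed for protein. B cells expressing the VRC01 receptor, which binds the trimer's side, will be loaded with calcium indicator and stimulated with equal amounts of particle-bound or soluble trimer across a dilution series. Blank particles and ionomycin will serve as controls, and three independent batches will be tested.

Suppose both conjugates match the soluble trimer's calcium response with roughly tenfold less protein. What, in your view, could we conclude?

The comparison is made at equal amounts of trimer across a dilution series, so a tenfold shift measures potency per unit of protein. Washing removes free trimer, blank particles test for stimulation by the carrier, ionomycin confirms that the cells can report calcium, and three batches establish reproducibility. Light scattering will show whether the preparations are dispersed particles.

One might wonder whether immobilization changes what the receptor sees, particularly as VRC01 approaches from the side. Trimers 12 nm wide with centres 15 nm apart leave gaps of only about 3 nm on average, so some sites could be crowded. However, attachment through a flexible spacer at the base lets the stabilized trimers tilt, and particle curvature opens the spacing further out. More decisively, blocked or damaged sites would reduce the effective antigen on the particles, making them look less potent. To create a false advantage, coupling would have to make the VRC01 site much easier to bind, which is unlikely when that site is already accessible on the soluble trimer. Any epitope loss would therefore tend to understate the benefit of display, and it does not undermine this result.

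The natural explanation is avidity. Each particle carries roughly a hundred to several hundred trimers, allowing it to engage and cluster many receptors at once, whereas a soluble trimer offers at most three sites. Similar shifts at 100 and 200 nm suggest that both sizes provide enough valency for this response.

You could conclude that particle display makes this trimer roughly ten times more potent, per unit of protein, at triggering calcium signalling in VRC01 B cells in vitro, with no evident advantage for either size. Enough of the epitope remains intact and accessible to deliver that gain, and the result justifies taking the conjugates forward to immunogenicity testing.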